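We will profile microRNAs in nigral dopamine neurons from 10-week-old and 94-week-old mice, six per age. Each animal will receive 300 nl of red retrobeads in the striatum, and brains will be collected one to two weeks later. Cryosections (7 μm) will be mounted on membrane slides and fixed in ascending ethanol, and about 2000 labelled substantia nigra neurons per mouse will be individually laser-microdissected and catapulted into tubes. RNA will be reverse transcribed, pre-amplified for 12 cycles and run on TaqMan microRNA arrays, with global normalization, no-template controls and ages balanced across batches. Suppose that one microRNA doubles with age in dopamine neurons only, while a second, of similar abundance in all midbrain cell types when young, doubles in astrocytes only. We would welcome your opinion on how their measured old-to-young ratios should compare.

The main question is how much captured RNA comes from other cells. Astrocyte processes and GABAergic terminals surround dopamine neurons, so some will enter every tube. However, these somata are roughly 15–25 μm across, so a 7 μm section through one is mostly neuron throughout its depth. Individual outlining excludes most neighbouring cell bodies, and the neuronal cytoplasm is rich in RNA.

Suppose, as a rough estimate, that astrocytes supply 5–10% of the material. The second microRNA starts at similar abundance everywhere, so doubling that share gives a ratio of 1.05–1.10. The first, if also expressed in neighbouring cells and measured with 80–90% neuronal purity, gives 1.8–1.9. For the ratios to converge, astrocytes would have to contribute about as much as the dopamine neurons, which is implausible with individual capture.

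Contamination need not cancel between ages, because old tissue may contain enlarged astrocytes and autofluorescent lipofuscin that can resemble bead labelling. Yet even a 20% astrocyte share in old samples would raise the second ratio only to about 1.2. A marker with strong glial enrichment would be much more sensitive, but this microRNA has none at baseline. Sequence-specific amplification bias cancels within each assay, and any shift in the global normalizer scales both ratios equally.

The neuronal microRNA should therefore show close to a doubling, roughly 1.8–2.0, while the astrocytic one should remain near unity, roughly 1.0–1.2, and may not be detectably changed. The design should distinguish them as intended.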